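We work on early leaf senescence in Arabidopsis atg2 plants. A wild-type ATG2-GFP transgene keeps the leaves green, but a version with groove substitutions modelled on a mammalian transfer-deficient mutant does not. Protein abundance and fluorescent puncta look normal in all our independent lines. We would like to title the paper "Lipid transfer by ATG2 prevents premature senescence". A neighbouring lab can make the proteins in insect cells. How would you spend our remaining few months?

Spend them testing whether your mutant still tethers membranes, and let the answer decide the title. ATG2 holds membranes together as well as moving lipid, so the leaves could yellow through loss of either activity. Puncta can form even when a protein attaches to only one membrane, and additional plant lines will not resolve this.

Begin by checking whether anyone has measured tethering for your exact plant variant. Some mammalian transfer mutants have been described as poor tethers, but only in one brief in vitro observation without numbers. Whether that extends to plants, or to cells at all, is unknown.

If nothing exists, have both proteins made. Immobilise membranes on beads, add fluorescent liposomes and quantify capture over a range of protein concentrations. Pay most attention to the range below the plateau, where a weak tether will show itself. Leave protein out of one sample, especially with native vesicles, which can bind liposomes by themselves.

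Next, compare transfer while holding lipids, vesicle diameters and binding partners constant across the assays. Put 2% each of NBD- and rhodamine-labelled lipid in the donors, and express NBD fluorescence as a fraction of the reading after detergent solubilisation. Interpret this alongside capture, because fewer contacts mean less transfer even through a working groove.

Should you read transfer on the beads, subtract bleed-through from the NBD signal and divide by the rhodamine signal to allow for bound donor. Divide that ratio by its no-protein counterpart. Anything above one indicates dequenching beyond mere attachment. A readout of lipid retained after washing needs proof that the tether comes off, plus confirmation by dequenching.

Keep your title if capture is intact and transfer is lost. Otherwise, use "ATG2 groove residues are needed to prevent premature senescence", and explain that the findings fit a role for transfer but leave impaired tethering as a possible cause.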